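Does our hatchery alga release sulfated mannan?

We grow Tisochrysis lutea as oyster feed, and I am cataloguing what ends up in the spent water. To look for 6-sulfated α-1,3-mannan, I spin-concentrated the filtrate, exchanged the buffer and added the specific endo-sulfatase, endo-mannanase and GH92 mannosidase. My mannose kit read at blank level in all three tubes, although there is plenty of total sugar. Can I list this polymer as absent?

Best answer: List it as inconclusive for now. Spin filters concentrate other polymers too, and on diatom exudate, active enzymes can fail completely until the mannan is enriched by anion exchange. The evidence is limited and the inhibitor is unknown, so test whether your alga behaves similarly.

Load about 200 mL of filtrate onto an anion exchanger. Washing with 1.35 M NaCl and eluting with 2.5 M is a starting point, but for a new organism, collect salt steps and find the mannose-rich fractions by acid hydrolysis. Desalt these, then digest with 0.01–0.1 mg/mL of each enzyme in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and sea salts. Subtract a heat-inactivated control.

Your kit also misses the main product, mannose-6-sulfate. Add an exo-acting mannose-6-sulfate sulfatase first, or measure reducing sugars with PAHBAH.

If the result is still blank, spike pure mannan into both the purified sample and buffer. Similar gains justify "not detected," while a smaller gain in the sample calls for more cleanup.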